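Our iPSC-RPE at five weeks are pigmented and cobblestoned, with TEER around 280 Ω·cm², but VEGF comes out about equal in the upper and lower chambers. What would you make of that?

If those are equal concentrations, your cells are probably polarized just as they should be. The lower chamber usually holds more medium, so with 0.5 mL above and 1.5 mL below, equal pg/mL means three times as much VEGF on the basal side. That fits your pigment, morphology and TEER. Multiply each concentration by its chamber volume before changing anything.

If you've already corrected for volume, I'd consider these, in order:

1. The cells may need longer, since polarized secretion can lag behind appearance. Repeat at around eight weeks, especially if TEER is still climbing.
2. The collection may be hiding a difference. Collections of a few hours can look flat even in polarized cells, especially on coated inserts. Rinse both sides, collect for 24 hours from at least three inserts, and dilute samples into the middle of the standard curve.
3. The support may be holding VEGF back. Add conditioned medium above coated and bare cell-free inserts and compare what gets through. If the coating traps it and you need to measure secretion, use less, and if both pass little, try a more porous membrane.

Run PEDF on the same samples as a cross-check, diluting well because it's abundant. If it's clearly higher apically, I'd carry on with your experiments. If neither protein is polarized, check for apical ezrin and basolateral BEST1 in confocal z-sections or frozen cross-sections before concluding that the cells lack polarity.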